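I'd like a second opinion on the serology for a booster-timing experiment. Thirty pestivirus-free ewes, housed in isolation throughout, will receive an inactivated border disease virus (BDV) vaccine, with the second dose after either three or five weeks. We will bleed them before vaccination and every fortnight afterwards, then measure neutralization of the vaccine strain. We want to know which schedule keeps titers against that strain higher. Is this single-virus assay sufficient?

Keep the assay as planned, with the vaccine strain alone. A narrow panel is suitable for following antibodies to an identified virus, as long as that virus is in it.

My advice would change if you were naming an unknown infection. About six weeks after experimental infection with the Italian ovine pestivirus, pregnant ewes strongly neutralize genotype 2 classical swine fever virus (CSFV), while genotype 1 generally ranks below BDV. Leaving genotype 2 out of the first round then tends to make a CSFV-related infection look like border disease.

Your ewes start free of pestiviruses, stay isolated and receive a known antigen. Your question also concerns only that strain, so genotype 2 CSFV would contribute nothing.

Titrate each bleed to endpoint, including the prevaccination sample, with a consistent virus dose and your normal positive and negative controls. Put sera from both schedules in each run. Then compare the groups' log titers over time, allowing for repeated samples from each ewe, and choose the schedule that sustains the better response.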